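Dear colleague,

Seeing a tiny current reverse at the wrong voltage, you might decide that it couldn't come from a proton channel. But in small immune-suppressing cells taken from tumours, electrical leak drags that voltage toward zero. The customary criteria would probably reject many good recordings.

You might equally dismiss a vaccine antigen, fused to an assembling peptide, that shows no particles. It can still raise strong antibody responses, possibly through weak assembly in tissue. Criteria drawn from conspicuous examples fail the inconspicuous ones, which brings me to your plan.

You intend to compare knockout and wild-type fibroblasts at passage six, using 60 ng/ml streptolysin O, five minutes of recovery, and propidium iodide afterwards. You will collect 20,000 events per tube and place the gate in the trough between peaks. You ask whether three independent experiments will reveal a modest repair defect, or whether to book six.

Your trough also admits only conspicuous cases. A cell with a modest defect may take up just a little dye, and be overlooked like the small current or the unassembled antigen. Six experiments could simply make you more confident, wrongly, that the knockout repairs normally.

Not every lab sees this, so spend your first booking checking. Use 50–300 ng/ml with one to two minutes at 37 °C, keeping a five-minute point to see whether slow cells catch up. Chill before staining, and confirm equal permeabilisation without calcium. Set the gate immediately above the no-toxin peak, checking both genotypes' baselines, and look for intermediate cells or a rightward drift of the dim peak. Then replicate that short-recovery series, letting its variability decide how many runs you need.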